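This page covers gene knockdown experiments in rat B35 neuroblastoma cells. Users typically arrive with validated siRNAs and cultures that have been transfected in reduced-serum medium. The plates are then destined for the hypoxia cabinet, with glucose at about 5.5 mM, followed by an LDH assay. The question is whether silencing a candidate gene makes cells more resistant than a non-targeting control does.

Return the cells to 10% serum and keep them there throughout hypoxia. Left in transfection medium, even controls may escape injury, probably because resting cells spend less ATP making protein.

1. Let growth resume in complete medium first, since prior starvation may also blunt damage.
2. Try control cells with and without serum, in hypoxia and normoxia, for 24, 48 and 72 hours, and select clear, partial injury. This is necessary because the effect comes from a single human line and other labs' results are mixed. Lowering serum worsens hypoxic death in certain non-neuronal tumour lines.
3. Start exposures with complete medium held under 95% N₂/5% CO₂ for about 15 hours, so that oxygen falls promptly.
4. Correct for serum LDH with cell-free medium blanks. Percent release is 100 × (sample − blank)/(maximum − blank). Give every condition its own Triton maximum, because knockdown can change cell number.
5. Add 5 µg/mL cycloheximide to separate wells to show that protection is detectable.
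6. Assay protein synthesis after any protective knockdown, because slower translation alone could explain the benefit.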